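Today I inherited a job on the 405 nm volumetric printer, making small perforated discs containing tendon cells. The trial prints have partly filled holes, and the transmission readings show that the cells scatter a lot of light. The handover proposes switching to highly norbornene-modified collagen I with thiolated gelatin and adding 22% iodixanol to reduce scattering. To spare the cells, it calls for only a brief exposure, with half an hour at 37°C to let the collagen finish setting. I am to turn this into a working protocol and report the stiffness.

I cannot count on the incubator to finish anything. Collagen heat-sets by forming fibrils, and iodixanol can block that at 3%, about a seventh of our concentration. Native collagen recovers when iodixanol is removed, but highly modified collagen does not heat-set even in its absence. An underexposed disc would remain undercured. Covalent crosslinks made by light have to hold the whole structure together, while the inhibition usefully helps keep collagen resins workable before exposure.

1. I will prepare 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP photoinitiator, all w/v, counting the cell suspension in the final volume and shielding the resin from light.
2. I will check the index by refractometry. The estimate is 1.335 + 0.0016 × percent iodixanol, or about 1.370, and cells lie around 1.37–1.375.
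3. I will try a range of 405 nm doses around 500 mJ/cm² and look for one that gives solid discs with open holes.
4. I will judge the cure after warming to 37°C. Gelatin-containing resin still sets on cooling with this much iodixanol, so a firm, cold vial tells me little about crosslinking.
5. I will equilibrate the prints in buffer before measuring stiffness. For planning, I expect a storage modulus of a couple of hundred pascals from neutral resin, and the compressive modulus may fall by about half over a day. Values for acidic resin without iodixanol will not substitute, since both pH and composition differ.
6. I will check viability and spreading at the chosen dose.

My report will describe a covalently crosslinked gel without claiming that it is fibrillar. If the tendon project needs native fibrils, I will suggest molding unmodified collagen and setting it before any iodixanol is added. Soaking it later for imaging would need a pilot to confirm that the gel stays intact.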